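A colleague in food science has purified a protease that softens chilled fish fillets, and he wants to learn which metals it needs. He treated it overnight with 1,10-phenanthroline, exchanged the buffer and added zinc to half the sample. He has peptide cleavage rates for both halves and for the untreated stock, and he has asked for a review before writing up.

The usual approach is to call an enzyme zinc dependent only if zinc revives it, but that assumes the treatment was reversible and that zinc alone suffices. Neither is guaranteed. The peptidase domain of collagenase T is a zinc enzyme, yet activity lost to overnight phenanthroline does not return with zinc, calcium or both. After EDTA it does return, provided both metals are supplied.

Results from different labs are mixed, and many zinc proteases recover well from phenanthroline, so he needs to test his own enzyme. He should incubate separate portions overnight at 4 °C with 10 mM EDTA, 10 mM phenanthroline or no chelator. After desalting, each should receive four treatments: nothing, zinc, calcium, and both. Reasonable starting levels are 10 µM ZnCl₂ and 10 mM CaCl₂, with zinc retitrated for his buffer.

He should divide every rate by that of the chelator-free portion given both metals, then adopt whichever chelator permits better recovery. His untreated stock may already be short of metal and could exaggerate recovery. Substantial activity may survive stripping, so a reproducible few-fold rescue is useful evidence.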